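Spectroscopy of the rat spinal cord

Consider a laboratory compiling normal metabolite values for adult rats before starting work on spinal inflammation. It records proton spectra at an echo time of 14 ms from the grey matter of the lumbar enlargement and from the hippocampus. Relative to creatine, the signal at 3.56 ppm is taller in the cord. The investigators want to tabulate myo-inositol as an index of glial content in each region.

A quick tabulation would probably overstate cord myo-inositol and imply extra glia without evidence. Glycine resonates at almost the same position, and integration cannot separate the two. In mouse lumbar grey matter glycine appears to dominate, making it the likelier source of a rise during autoimmune inflammation. Rats need their own check. Model both compounds from the outset, then remove glycine and inspect the residuals at 3.45–3.65 ppm. If the pattern carries over, only the cord fit should clearly deteriorate. Be prepared to leave cord myo-inositol undetermined, and assess glia histologically.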